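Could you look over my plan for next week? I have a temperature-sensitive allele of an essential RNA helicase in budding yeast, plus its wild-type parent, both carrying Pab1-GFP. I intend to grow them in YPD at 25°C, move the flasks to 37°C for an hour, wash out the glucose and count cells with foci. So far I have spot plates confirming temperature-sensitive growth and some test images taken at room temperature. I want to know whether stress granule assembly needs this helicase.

Cut the hour to about 10 minutes. An hour at 37°C can itself suppress the granules that follow glucose withdrawal. Your mutant could then look defective beside unshifted cells even if the helicase is irrelevant, and a real defect could vanish beside an equally suppressed parent. Seeing no foci after heat alone does not rule this out.

1. Pilot the whole procedure on the parent, with holds of 0, 10, 20, 30 and 60 minutes. Accept only those that leave induction, defined below, near its unshifted value. The evidence comes from one laboratory, so you need your own measure of when suppression begins.
2. Grow both strains to mid-log phase at 25°C and split each culture.
3. Keep one half at 25°C. Resuspend the other in YPD prewarmed to 37°C and hold it for 10 minutes. A flask moved between incubators warms too slowly.
4. Wash each half into glucose-free medium at its own temperature for 10 minutes, alongside a control washed with glucose. Staying warm should limit helicase recovery, but it adds heat exposure, so include it in the pilot.
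5. Image immediately. Score at least 100 cells per condition blind, in each of three biological replicates.
6. Calculate induction as the percentage of starved cells with foci minus the percentage of fed cells with foci. Use a genotype-by-temperature interaction to test whether shifting costs the mutant substantially more induction than it costs the parent.

If the parent responds weakly, shorten or cool the hold. Do not starve for longer, because granules can begin resolving by 30 minutes and a slow mutant may catch up.

If the mutant looks normal, retest after an hour at a semi-permissive 33°C, or deplete the helicase with a repressible promoter and about 2.5 hours of doxycycline. A negative remains inconclusive until you confirm loss of protein or activity.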